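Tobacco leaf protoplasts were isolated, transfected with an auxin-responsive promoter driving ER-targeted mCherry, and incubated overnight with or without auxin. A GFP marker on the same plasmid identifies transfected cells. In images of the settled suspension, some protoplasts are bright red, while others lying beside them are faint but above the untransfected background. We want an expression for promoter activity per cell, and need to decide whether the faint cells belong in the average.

In general, a cell's red signal equals background plus mCherry made locally plus mCherry imported. Import matters in intact plant tissue, where product that misses the ER can cross plasmodesmata and fill neighboring nuclei and cytoplasm. These protoplasts were separated before receiving the construct, so they have no such connections and the import term is zero.

Local production is therefore proportional to red signal minus background. Divide this by background-subtracted GFP to allow for plasmid dose, keep all transfected cells, including faint ones, and compare the treatments as usual.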